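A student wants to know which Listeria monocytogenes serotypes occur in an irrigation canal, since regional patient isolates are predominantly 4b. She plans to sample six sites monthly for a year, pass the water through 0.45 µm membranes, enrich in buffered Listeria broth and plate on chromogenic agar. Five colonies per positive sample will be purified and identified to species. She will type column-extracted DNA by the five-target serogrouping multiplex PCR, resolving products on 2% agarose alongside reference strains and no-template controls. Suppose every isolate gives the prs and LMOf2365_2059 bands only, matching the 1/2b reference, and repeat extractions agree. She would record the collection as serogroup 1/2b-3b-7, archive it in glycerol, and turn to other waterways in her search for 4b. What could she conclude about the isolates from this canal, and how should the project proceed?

A uniform band pattern could reflect either the canal population or the way it was examined. Contamination with reference DNA is unlikely given clean no-template controls and agreeing extractions. Other Listeria species also carry prs, but separate species identification deals with that. Enrichment and picking five colonies could miss a minority strain, which limits claims about the water without explaining what the recovered isolates are. A failed primer pair would be apparent from a 4b reference.

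The harder question is whether these bands establish serotype. Serotype depends on surface antigens, particularly wall teichoic acid structure, whereas the multiplex detects marker genes that happen to track those antigens in familiar clinical and food strains. LMOf2365_2059, also called ORF2819, occurs in both 1/2b and typical 4b strains. The distinction between them therefore rests entirely on the absence of one further product, ORF2110, which is not what makes a cell serotype 4b.

Surface water can contain lineages poorly represented in those familiar collections, including divergent lineage III strains and locally persistent clones. Gene loss, horizontal transfer or altered primer sites can separate the markers from the antigens. A 4b strain carrying LMOf2365_2059 without amplifiable ORF2110 would match the 1/2b reference exactly, however often it was extracted. One such clone could dominate the canal all year, so uniformity offers little reassurance. Ordinary 1/2b remains entirely plausible, but the mistake would discard precisely the serotype being sought.

She can confidently record a IIb PCR profile, while treating serogroup 1/2b-3b-7 as provisional, because there is a real, though probably minority, risk of concealed 4b. Before moving elsewhere, she should add one check: sequence the genomes of representative isolates spanning sites and months, examining lineage and the teichoic acid genes, including gltA and gltB. If these agree with 1/2b, she can archive the collection and move on, reporting that 4b was not recovered. If they indicate 4b, the canal deserves further study and comparison with patient isolates.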